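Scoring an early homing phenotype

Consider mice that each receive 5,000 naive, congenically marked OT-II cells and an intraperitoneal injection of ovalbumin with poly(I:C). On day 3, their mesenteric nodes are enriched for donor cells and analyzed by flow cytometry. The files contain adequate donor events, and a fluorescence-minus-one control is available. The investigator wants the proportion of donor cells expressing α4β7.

This early proportion is inflated when 50,000–200,000 OT-II cells are transferred, an effect that runs against predictions from competition and disappears by day 5. These animals received 5,000, which is the low input against which that excess is measured. Ordinary analysis is therefore appropriate, without additional dose groups. Gate live, single CD4 donor cells and set the α4β7 boundary using the control. For each mouse, divide positive donor events by total donor events and multiply by 100. Report the group mean and confidence interval, stating the input and sampling day.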